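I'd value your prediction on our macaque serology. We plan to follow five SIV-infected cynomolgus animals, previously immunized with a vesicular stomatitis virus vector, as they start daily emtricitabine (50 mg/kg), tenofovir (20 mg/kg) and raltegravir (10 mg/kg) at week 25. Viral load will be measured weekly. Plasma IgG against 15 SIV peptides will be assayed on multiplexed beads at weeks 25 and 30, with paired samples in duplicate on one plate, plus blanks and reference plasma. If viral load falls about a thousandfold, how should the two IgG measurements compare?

Plasma viral RNA and antibody turn over on very different timescales. Once new infection is blocked, viraemia falls within days, and the short-lived plasmablasts sustained by antigen dwindle. Existing IgG, however, clears with a half-life of roughly one to three weeks in macaques, while long-lived plasma cells keep secreting and antigen persists in lymphoid follicles. Five weeks allows the antigen-dependent share of the response to decline, but leaves a substantial remainder.

One alternative cause of a decline is general suppression of antibody production by the drugs. This would require a large loss of plasma cell output within a few weeks. Emtricitabine, tenofovir and raltegravir act selectively on viral enzymes and are not appreciably immunosuppressive at ordinary macaque treatment doses. Tenofovir's main toxicity is to the renal tubules, and effective therapy generally improves B cell function. Total IgG may ease as infection-driven polyclonal activation subsides, but that is itself a consequence of viral suppression. Direct drug toxicity is therefore an unlikely explanation.

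Conversely, less circulating antigen could free antibody from immune complexes and raise measured binding. Established antibody responses are usually in large excess over plasma antigen, so this effect should be small.

Week 30 IgG should therefore be lower than week 25 IgG for most reactive peptides, but still readily detectable. A rough expectation is a fall of tens of percent to a few-fold, far short of the thousandfold fall in virus. Some responses, particularly those maintained by long-lived plasma cells or already near background, may barely change.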